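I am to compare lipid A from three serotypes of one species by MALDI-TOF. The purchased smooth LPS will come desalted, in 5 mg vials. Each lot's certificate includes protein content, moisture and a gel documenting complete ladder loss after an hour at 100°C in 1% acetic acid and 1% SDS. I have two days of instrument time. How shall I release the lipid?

Salt carried in with the samples would be most people's concern, but these come desalted. I pause longer over giving three different materials one treatment, which could shortchange any that needs more. A resistant strain's LPS can stay largely intact while a small released fraction gives a convincing spectrum.

For that to happen, though, cleavage must be incomplete. Loss of the ladder is the evidence that it is complete, and I will have that for these very lots. Stronger treatment would only risk damage.

I'll use 1% acetic acid and 1% SDS at 100°C for one hour on all three, wash out the detergent and collect the spectra.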